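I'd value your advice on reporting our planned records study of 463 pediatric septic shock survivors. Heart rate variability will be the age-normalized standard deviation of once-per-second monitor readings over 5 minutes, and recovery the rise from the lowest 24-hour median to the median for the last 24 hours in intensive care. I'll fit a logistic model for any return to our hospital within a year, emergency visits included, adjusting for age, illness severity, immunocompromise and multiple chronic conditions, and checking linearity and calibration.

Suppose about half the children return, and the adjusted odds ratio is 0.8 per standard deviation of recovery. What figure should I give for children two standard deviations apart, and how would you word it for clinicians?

I start with what the child's heart experiences. At the low point, the sinus node is exposed to catecholamines, fever, sedation and ventilation. By the last day in intensive care, vagal control is returning, but the child is also waking, crying and being handled. Once-per-second readings blur beat-to-beat changes while retaining these slower swings, so I'd interpret the rise as recovery of monitor-derived variability, with activity and drug withdrawal contributing. Could the bustle of transfer dominate it? That would have to disturb much of the day to move a 24-hour median far, which seems unlikely.

Then the child goes home, and months later may return with a broken wrist. Could the one-year window create the association? Visits unrelated to recovery would generally dilute it. To create it, they would have to cluster in children with poor recovery, and the most obvious reasons for that, chronic illness and immunocompromise, are already in the model. A shorter window might give a different estimate, but yours remains valid for any return to your hospital within a year.

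Provided the linearity check holds, two standard deviations give 0.8 squared, or 0.64. Because returns are common, 36% lower odds does not mean 36% lower risk. Centering on a 50% probability, children one standard deviation below and above average have odds of 1.25 and 0.8, corresponding to about 56% and 44%.

I'd report an adjusted odds ratio of 0.64, squaring the original confidence limits too. For clinicians, I'd write: "Among otherwise similar children, those whose heart rate variability recovered by two standard deviations more had 36% lower odds of returning to our hospital within a year, including emergency visits. This corresponds to roughly 44 rather than 56 returning per 100 children." For the final report, I'd replace those illustrative percentages with average predicted probabilities from the fitted model.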